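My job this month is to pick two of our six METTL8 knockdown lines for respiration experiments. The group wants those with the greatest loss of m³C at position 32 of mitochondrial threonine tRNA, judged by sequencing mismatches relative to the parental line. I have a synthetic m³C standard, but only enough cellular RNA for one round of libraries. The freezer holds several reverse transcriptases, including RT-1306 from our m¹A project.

Ranking these lines requires a strong parental signal, so the enzyme matters first. RT-1306's talent for m¹A does not make it best for m³C, and neither does low fidelity recommend HIV-1 RT. ProtoScript II, although derived from M-MuLV, tends to miscopy m³C a little more than both and to stall less than HIV-1 RT. I will run it at 42 °C in its standard buffer with 1 mM dNTPs and 10 mM DTT. That advantage is not established across buffers and sequences, so I will confirm mutated read-through on the standard before spending the samples.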